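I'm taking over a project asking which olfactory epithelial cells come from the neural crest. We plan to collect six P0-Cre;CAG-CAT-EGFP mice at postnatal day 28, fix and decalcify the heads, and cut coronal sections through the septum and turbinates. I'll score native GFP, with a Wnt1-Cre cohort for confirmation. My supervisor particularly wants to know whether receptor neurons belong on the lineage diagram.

Those neurons are exactly what this design can miss. At four weeks, native fluorescence from this reporter leaves them dark with both drivers, even beside labelled neighbours. With P0-Cre, however, ROSA26-lacZ and amplified staining label some. Agreement from Wnt1-Cre would give me false comfort. Perhaps CAG is silenced in the neurons, or perhaps GFP is too weak after processing. Neither has been established.

My priority is a P0-Cre cross to ROSA26-lacZ. On day 28 I'll collect tissue for OMP and tyramide-amplified β-galactosidase immunostaining. Cre-negative littermates, processed identically, will set the threshold. Labelled neurons may be scarce, so I'll examine many patches, and I won't assume I've caught them all.

Results aren't uniform between labs, so our own EGFP material needs checking too. On adjacent sections from several mice, plus Cre-negative controls, I'll count labelled OMP-positive cell bodies by native GFP and by tyramide-amplified anti-GFP. If both find them in similar numbers, I can skip GFP amplification. If amplification finds clearly more, I'll use it. Partial silencing remains possible either way. If both find nothing, I can't tell silencing from failed recombination or true absence, and I'll turn to the ROSA26 animals with matched detection.

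Before believing a negative, I'd also like a germline Cre control showing label in nearly all receptor neurons on day 28. That only demonstrates expression from an allele recombined early. For any late or inducible driver, I'd validate recombination when it acts and keep ROSA26 alongside.

The diagram needs careful wording as well, since a labelled neuron records Cre activity and doesn't by itself prove neural crest descent. I'll request the ROSA26-lacZ breeders today and fill in the neuronal branch after scoring their offspring.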